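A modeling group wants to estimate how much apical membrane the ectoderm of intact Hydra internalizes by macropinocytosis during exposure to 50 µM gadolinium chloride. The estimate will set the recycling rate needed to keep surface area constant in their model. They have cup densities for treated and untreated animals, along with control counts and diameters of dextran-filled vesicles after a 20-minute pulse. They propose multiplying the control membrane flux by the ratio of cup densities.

The required recycling rate depends on closure events. Let cups start at rate a per unit area, last a mean time T and close with probability p. At steady state, cup density is C = aT. If each vesicle has membrane area S, the inward flux to be balanced is J = apS = CpS/T.

The cup ratio therefore predicts the flux ratio only if pS/T stays constant. Cups that last k times longer raise C by k and leave J unchanged, so the proposal would overstate recycling k-fold.

This matters here because gadolinium markedly increases cups without detectably increasing filled vesicles after a 20-minute pulse. Use the control flux provisionally. Estimate it as vesicles per unit area, times the mean of πd² for vesicle diameter d, divided by 20 minutes. This is approximate because vesicles can fuse or shrink.

The uptake evidence is limited, so run the model with modest changes in either direction. Replace the provisional value only after measuring treated vesicle counts and diameters alongside controls, preferably with a pH-insensitive dextran so that poor acidification cannot hide vesicles.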